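A time limit taken from a fast system makes a slow one look incapable.

The channel blocker ZD7288 can need over an hour to act in thick, cool spinal cord slices, probably partly because it penetrates slowly. Brief exposures suited to thin, warm slices make sensitive neurons seem resistant.

Similarly, some bacteria that survive near a disk of the antibiotic meropenem need 40 hours to form visible colonies. The routine overnight reading shows an empty zone, and they go unrecorded.

**Exercise.**

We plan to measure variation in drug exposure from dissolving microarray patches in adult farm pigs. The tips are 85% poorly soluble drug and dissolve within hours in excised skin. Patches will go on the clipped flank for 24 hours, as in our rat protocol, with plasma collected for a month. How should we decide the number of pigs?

**Solution.** The schedule comes from a different animal, and any slower process will be interrupted unfinished. Here removal corresponds to the early reading: tips still attached leave with the backing. Extra pigs might only measure near-zero exposure more precisely.

In living minipigs, such tips can need days despite working in rats, and one day can deliver under 1%. Suspect this in farm pigs too. First pilot 24 hours, 48 hours and longer in live animals. Choose the shortest tolerated wear at which tips are gone, residual drug levels off and plasma drug persists after removal. Calculate group size from the variation at that duration.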